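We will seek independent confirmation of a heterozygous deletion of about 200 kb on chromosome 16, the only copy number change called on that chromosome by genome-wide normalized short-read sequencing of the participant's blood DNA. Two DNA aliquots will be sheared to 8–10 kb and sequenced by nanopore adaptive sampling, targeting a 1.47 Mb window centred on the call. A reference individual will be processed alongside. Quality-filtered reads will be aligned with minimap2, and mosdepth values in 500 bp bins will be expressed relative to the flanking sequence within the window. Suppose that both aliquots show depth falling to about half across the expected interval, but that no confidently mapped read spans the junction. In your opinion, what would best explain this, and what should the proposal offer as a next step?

The telling detail is the absence of a junction read despite a clear fall in depth. With 8–10 kb fragments and reasonable coverage, a breakpoint in unique sequence should be crossed by several reads. Chromosome 16, however, is rich in segmental duplications, often tens of kilobases or more in length and nearly identical. Recombination between two such copies deletes the intervening sequence and leaves the junction inside a hybrid repeat. A read shorter than that repeat cannot anchor in unique sequence on both sides, so it maps ambiguously or appears to be a normal alignment.

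Because depth is expressed relative to the flanks, one might ask whether gains on both sides are imitating a central loss. Heterozygous duplications would give a ratio of two to three, or about 0.67. A ratio of one half would require four copies across both flanks, more than a megabase in total. The genome-wide normalized short-read data would have shown such gains plainly, and they called only the deletion. The local baseline is therefore sound.

The best explanation is a true heterozygous deletion with breakpoints in flanking repeats longer than the reads. Halved depth in both aliquots, across the interval predicted by a different technology, provides the independent confirmation sought, with the reference individual showing what normal coverage looks like there. The missing junction limits the precision of the breakpoints and does not undermine the copy number result.

The proposal should offer to compare the edges of the depth loss with annotated segmental duplications and to report the deletion as confirmed, with each breakpoint given as an interval. If the junction structure matters, the next experiment is ultra-long nanopore sequencing of unsheared, high molecular weight DNA, or optical genome mapping, to span the hybrid repeat. More sequencing of the same sheared libraries is unlikely to resolve it.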